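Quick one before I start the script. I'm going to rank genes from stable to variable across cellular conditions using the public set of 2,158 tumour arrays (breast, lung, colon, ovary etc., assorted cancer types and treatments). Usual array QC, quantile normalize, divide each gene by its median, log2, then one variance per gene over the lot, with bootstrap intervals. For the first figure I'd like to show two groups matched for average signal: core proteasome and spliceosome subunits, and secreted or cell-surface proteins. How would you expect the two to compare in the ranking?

Let's start with what a variance across arrays assumes. It reads most simply as responsiveness when we have one cell type exposed to different conditions. Here we have many organs, and dividing by one overall median leaves their baseline differences in place. So we can write total variance as a between-tissue part plus a within-tissue part, and a gene that is steadily high in colon and low elsewhere will score as variable.

Could that overturn our comparison? The two groups would have to be about equally variable, or reversed, once tissue was accounted for. Core proteasome and spliceosome subunits are needed in every cell in fairly fixed proportions, and they generally shift modestly with proliferation or stress. Secreted and surface proteins include lineage markers, but also chemokines, matrix proteins, proteases and receptors that change many-fold with inflammation, hypoxia and hormones. Both parts of the variance point the same way, so pooling should widen the gap without creating it.

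We also have mixtures of cells in each biopsy. Varying stromal and immune content will add variance to collagens and immunoglobulins, while barely moving machinery that all cells share. That limits what we can say about regulation of an individual gene, but is unlikely to explain the whole contrast, since many extracellular proteins are strongly inducible within a single cell type. Matching average signal already handles the main technical alternative, provided both groups sit above background.

We should therefore expect proteasome and spliceosome subunits to cluster toward the stable end, with secreted and surface genes shifted clearly toward the variable end, more widely spread and with some overlap. Go ahead with the script, and label the axis as variability across tumour samples. If we also centre each gene within tissue, the gap should narrow while the order holds.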